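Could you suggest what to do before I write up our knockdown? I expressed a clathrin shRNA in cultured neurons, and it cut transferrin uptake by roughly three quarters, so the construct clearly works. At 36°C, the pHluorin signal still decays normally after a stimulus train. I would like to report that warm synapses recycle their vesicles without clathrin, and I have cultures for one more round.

Vesicle retrieval tolerates far more clathrin loss than transferrin uptake does. It can look normal with a quarter left, then collapse near an eighth, even in warm synapses. Your control therefore cannot establish sufficient knockdown.

Use those cultures to reach at least 90% loss, sampling daily beyond 70%. Each day, divide background-subtracted clathrin staining by that of untransfected neighbors, and plot uptake and retrieval rate against this ratio. If retrieval holds, claim tolerance only of the depletion reached. Laboratories disagree here, so check where your own curve drops.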